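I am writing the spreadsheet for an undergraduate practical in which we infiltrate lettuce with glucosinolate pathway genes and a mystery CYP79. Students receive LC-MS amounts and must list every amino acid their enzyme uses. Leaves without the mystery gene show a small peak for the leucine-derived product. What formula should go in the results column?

The standard formula is sample minus control, but it assumes a constant background. A working CYP79 can make that background disappear, so students could subtract away real leucine use. Give them three uncorrected columns: mystery enzyme, no CYP79, and an active enzyme with another substrate, such as CYP79A2, all at matched strain doses. Comparing the last two tests for suppression in lettuce, which matters because the scant evidence comes from Nicotiana benthamiana. Have them mark peaks level with the no-CYP79 control as "undecided", and limit their conclusions to the pathway genes supplied.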